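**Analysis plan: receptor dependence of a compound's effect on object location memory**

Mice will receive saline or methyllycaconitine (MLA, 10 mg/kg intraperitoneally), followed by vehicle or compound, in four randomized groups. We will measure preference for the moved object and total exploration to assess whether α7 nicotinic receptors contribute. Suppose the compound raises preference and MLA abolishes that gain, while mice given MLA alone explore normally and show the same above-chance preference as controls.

**Interpretation.** Systemic MLA poses a problem when it fails to block. Although potent in vitro, it seems on limited evidence to occupy roughly a sixth of mouse brain α7 receptors at this dose, so a surviving benefit could still depend on α7. With results varying among laboratories, that outcome would call for checking our regimen against a known α7 agonist.

In the case specified here, the benefit disappears. The MLA-only group also argues against general impairment, because exploration is normal and baseline memory is both measurable and intact. Low apparent occupancy does not invalidate such a controlled block, and the standard analysis applies.

**Procedure.** For each mouse, we will subtract time at the unmoved object from time at the moved object and divide by their sum. We will fit a two-way analysis of variance to this index, testing the interaction of pretreatment and compound. We will estimate the compound's effect under each pretreatment, with confidence intervals, and present exploration and the MLA-only comparison alongside.

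Given this pattern, we will report support for α7 involvement in the memory benefit.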